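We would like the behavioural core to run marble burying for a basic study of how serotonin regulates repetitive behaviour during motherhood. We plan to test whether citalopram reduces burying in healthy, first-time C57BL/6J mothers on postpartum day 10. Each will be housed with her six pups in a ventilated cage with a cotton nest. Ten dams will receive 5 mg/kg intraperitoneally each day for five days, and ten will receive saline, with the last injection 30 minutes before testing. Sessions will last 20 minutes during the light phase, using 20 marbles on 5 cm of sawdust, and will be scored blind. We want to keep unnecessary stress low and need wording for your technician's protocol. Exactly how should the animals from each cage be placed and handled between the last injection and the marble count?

What would fewer buried marbles mean? I would like it to mean less repetitive digging, but a mother occupied with something else would give the same count.

Should the pups accompany her to reduce stress? I think not. Nursing, retrieving and nest building could cover marbles or displace digging, and citalopram might alter those behaviours too. Bringing the cotton nest would pose a similar problem.

Could separation itself distort the result? It could, if the drug changes her response to losing the litter. Isolating her from the injection onwards would lengthen that disturbance needlessly, so I would limit separation to the test. Will the pups manage? Six ten-day-old pups huddled in their nest should tolerate 20 minutes well.

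Could sedation mimic the effect? That seems unlikely at this dose, although the count alone cannot exclude it.

What wording would I therefore give the technician? "Inject the dam and immediately return her to her home cage with her pups and undisturbed nest. After 30 minutes, transfer her alone, by tunnel or cupped hands, to a corner of a clean test cage containing 20 evenly spaced marbles on 5 cm of levelled sawdust. Close the lid and leave her undisturbed for 20 minutes. Keep the pups together in their nest in the home cage. At 20 minutes, lift her out without disturbing the sawdust and return her to the litter. Have the blinded scorer count marbles at least two-thirds covered."

How sure am I? I am confident in this handling and moderately confident that citalopram will reduce burying. My one precaution is to keep the home cage out of earshot during testing, since pup calls could draw her away from digging.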